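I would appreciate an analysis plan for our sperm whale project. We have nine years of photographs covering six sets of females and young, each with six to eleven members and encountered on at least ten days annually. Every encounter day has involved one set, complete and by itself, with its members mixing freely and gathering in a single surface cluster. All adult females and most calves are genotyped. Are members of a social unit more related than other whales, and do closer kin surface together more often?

Long records cause trouble when accumulated links join whales that lived apart for some of the time, as with gradually merging units or matrilines that often separate. Your sets were complete and alone at every encounter, with repeated sightings in every year. There are no links between sets to accumulate and no absent subsets to hide, so the standard assignment is appropriate.

1. Without consulting genotypes, link whales identified within two hours of each other in at least two years. Use the resulting units as your final list, noting any calves too young to qualify alongside their mothers.

2. Estimate pairwise relatedness from the genotypes. Build a matching matrix containing one for unit mates and zero for all other pairs.

3. Test the correlation between those matrices by permuting whale identities, moving rows and columns together. Pairs share individuals, so an ordinary correlation test would overstate your independent information. Report mean relatedness within and between units.

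4. Within each unit, calculate the "both identified" index. Divide the periods in which two whales shared a coordinated cluster, within about 40 metres, by the periods in which both were identified. Enter a missing value whenever the denominator is zero. All six units are eligible, because their adult females are all genotyped.

5. Remove each pairing of a mother with her dependent calf, since nursing ties close kin together regardless of any wider preference. Leave the calves' other pairings in.

6. Test association against relatedness by permutation within each unit. It is usual to try both two-hour and daily periods, but your whales all gather each day, so daily values will have no variation to test. Rely on the two-hour values, provided they vary.

Give the number of sampled whales beside each correlation. Your smaller units will have little power, so a nonsignificant result there does not show that kinship is irrelevant.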